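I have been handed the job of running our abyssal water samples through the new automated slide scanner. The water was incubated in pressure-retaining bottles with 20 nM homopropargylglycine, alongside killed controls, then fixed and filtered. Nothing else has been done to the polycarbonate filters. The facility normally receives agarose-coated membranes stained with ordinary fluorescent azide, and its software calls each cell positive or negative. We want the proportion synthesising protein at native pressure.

The scanner still needs faint cells to stand above background, so preparation comes first. Ordinary azide could lose me half the positives, and coating before clicking would roughly double the background. I will click bare wedges with 5–10 µM picolyl azide for 30 minutes in darkness, wash and dry them, and embed only afterwards if hybridisation is needed. Then I will dry them face down on 3% gelatine-coated slides and peel off the membranes, cutting background about threefold. This setup is untested, so I will compare cell counts before and after transfer.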